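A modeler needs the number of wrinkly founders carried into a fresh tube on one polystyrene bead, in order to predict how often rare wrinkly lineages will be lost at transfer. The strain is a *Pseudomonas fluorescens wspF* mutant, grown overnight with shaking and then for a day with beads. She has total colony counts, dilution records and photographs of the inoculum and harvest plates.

Growth generates smooth variants, cheaper matrix production can favor them, and beads can retain both types. The total is therefore T = W + S, wrinkly plus smooth. With smooth fraction f, W = T(1 − f), so using T inflates the founders by 1/(1 − f) and understates lineage loss.

Even within two days, f may reach about one third, although evidence is limited. Score both sets of photographs. The inoculum reveals earlier accumulation, while the harvest supplies f. Calculate T = colonies × dilution factor × recovery volume / plated volume, and model W, remembering that clumps count once.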